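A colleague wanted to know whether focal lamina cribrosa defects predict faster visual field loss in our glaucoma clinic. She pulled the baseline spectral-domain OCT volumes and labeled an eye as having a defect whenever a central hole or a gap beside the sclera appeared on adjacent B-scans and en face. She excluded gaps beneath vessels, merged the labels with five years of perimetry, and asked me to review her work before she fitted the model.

A model fitted now could count intact eyes in the defect group and distort the association with field loss. Scleral collagen is birefringent, and conventional OCT detects only light matching its reference polarization. Sound tissue at the laminar edge can therefore look like a disinsertion. That dark band needs no vessel and can repeat across slices and en face, so it passes all her checks.

She should rescan eyes with marginal gaps using polarization-diversity OCT, with reference powers balanced. From the two complex channels, she should first find each gap in |E1 + E2|², which mimics conventional imaging, and then inspect the same slice in |E1|² + |E2|². Filling in identifies an artifact. Persistence without shadowing supports a defect.

If rescanning is impossible, she should name the device and call these gaps suspected defects, with birefringence artifact not excluded. She should also separate them from central holes and refit with some relabeled as intact. Most may well be real, but the evidence is too thin to supply a correction factor.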